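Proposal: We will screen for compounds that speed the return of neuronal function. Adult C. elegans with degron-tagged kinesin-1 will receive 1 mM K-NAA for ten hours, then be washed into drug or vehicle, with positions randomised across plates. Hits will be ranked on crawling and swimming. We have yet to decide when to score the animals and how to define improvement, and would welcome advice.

Review: Plate-position bias, the familiar hazard in screens, is covered by your randomisation. My concern is that the drugs arrive when the insult is presumed to be over, although the scores are distant consequences of it. Distant functions may run on for hours, perhaps drawing on earlier deliveries, and a degraded protein stays low until it is rebuilt.

After this pulse, adult crawling is already slow, but swimming has yet to fail. Over the next day, crawling normalises while swimming deteriorates. Scoring gain since washout would therefore reject a compound that kept swimming perfectly steady, and pooling the behaviours could cancel their opposite changes.

Build the scoring around the fact that each behaviour has its own delay and that depletion continues in the drug wells. First map both onsets over 1 to 24 hours of continuous auxin in your adults, with staggered starts. Expect roughly six hours for crawling and fourteen for swimming. Next, measure kinesin-1 and both behaviours at removal, 24 and 48 hours in vehicle, adding earlier points to catch crawling's return. Rank compounds against same-age vehicle controls, separately for faster recovery of crawling and for prevention of the delayed swimming defect.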